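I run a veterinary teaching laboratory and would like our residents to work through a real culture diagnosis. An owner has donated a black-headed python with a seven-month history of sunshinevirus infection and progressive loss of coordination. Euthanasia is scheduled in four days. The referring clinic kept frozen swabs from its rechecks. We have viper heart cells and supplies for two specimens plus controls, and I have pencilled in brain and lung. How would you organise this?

Move brain and lung to the histology session. In prolonged infection they can show lesions or inclusions yet give nothing in culture. I would organise the cultures as follows.

1. Request the clinic's archive today, and collect several more combined oral-cloacal swabs into buffered saline. Having many dates matters most, because shedding fluctuates and a terminal swab may be weak.
2. Let the residents quantify every swab by qPCR and select the richest, freezing a portion.
3. Vortex, clarify and filter that fluid at 0.45 µm, then culture it in medium containing antibacterial and antifungal agents.
4. Make the second inoculum from liver and kidney, homogenised together and clarified.
5. Passage roughly weekly, inspect for syncytia and confirm by qPCR of the supernatant. Treat material from an uninfected snake identically.

Tell the residents that this order of preference comes from sparse carpet python evidence and could differ in your species. Freeze spare organs so they can compare them when supplies allow. They should also understand that negative tissue cultures would leave the diagnosis standing.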